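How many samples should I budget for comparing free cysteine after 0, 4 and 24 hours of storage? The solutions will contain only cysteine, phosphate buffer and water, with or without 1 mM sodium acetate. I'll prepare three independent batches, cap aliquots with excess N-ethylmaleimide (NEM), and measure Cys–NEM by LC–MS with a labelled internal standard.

Best answer: Instrument drift between time points would be the common worry, but your internal standard corrects for it. The other thing to examine is the use of a trapping reaction to count one form of a molecule. If a reservoir refills that form during trapping, the answer comes out too high. In cells given pyruvate, NEM collects reversibly bound cysteine along with free, and can disguise a decrease.

That reservoir requires a binding partner such as an aldehyde or ketone. Acetate is neither, and your solutions contain no cells to make one. Cysteine may oxidise to cystine, but NEM doesn't reduce disulfides, so that loss will register properly.

Budget eighteen samples, covering two solutions, three times and three batches, plus your normal calibration. Cap each at its scheduled time near pH 7, and express Cys–NEM relative to that solution's starting value.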